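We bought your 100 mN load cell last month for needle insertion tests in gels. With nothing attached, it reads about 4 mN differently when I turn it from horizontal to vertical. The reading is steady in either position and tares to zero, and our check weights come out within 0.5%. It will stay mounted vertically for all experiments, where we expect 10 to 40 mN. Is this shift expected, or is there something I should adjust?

Yes, that shift is expected, and there is nothing to adjust. Even with nothing attached, the cell senses the weight of its own moving parts and mounting fitting. That weight acts across the sensing axis when horizontal and along it when vertical, and 4 mN corresponds to only about 0.4 g. It is a constant offset that taring removes, and your steady readings and check weights within 0.5% show that the cell is working properly.

For your insertion tests, I would use this routine:

1. Mount the cell vertically with the needle and holder attached, and secure the cable so it cannot pull on the cell. Tighten fittings gently, since fingers can easily overload a sensor this small.
2. Let the electronics warm up for about 15 to 30 minutes.
3. Tare just before each insertion, with the needle still and clear of the gel.
4. Record a few seconds of baseline before contact and again after withdrawal, so you can spot drift or gel clinging to the needle.
5. Apply a check weight at the start of each session. A 2 g mass gives 19.6 mN, comfortably within your working range.

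When choosing a holder, remember that taring zeroes the display but does not restore capacity. Each gram adds about 9.8 mN, and the full range is only about 10 g. With the needle pointing down, this weight opposes the insertion force but adds to the pull during withdrawal. Keeping the needle and holder under about 3 g leaves ample room for 40 mN in either direction. It is also worth setting a travel limit so the needle cannot hit the bottom of the container.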